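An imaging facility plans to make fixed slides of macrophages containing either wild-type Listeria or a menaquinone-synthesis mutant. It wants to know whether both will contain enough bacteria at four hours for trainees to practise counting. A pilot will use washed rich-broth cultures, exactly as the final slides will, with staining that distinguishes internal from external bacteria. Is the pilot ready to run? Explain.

Bacteria stuck to cell surfaces would be the common objection, but the stain identifies them.

The plan does resemble a misleading design, in which a short observation inherits the effects of earlier feeding. Although deficient in broth, these mutants can multiply normally in macrophages for hours, probably using menaquinone acquired beforehand. That becomes an error when growth is taken to show dispensable synthesis or host supply, claims that require limiting preculture and add-back.

The facility makes neither claim. It asks how many bacteria this preparation yields at this time, and any reserve present in the pilot will also be present when the final slides are made. A bacterium is equally countable wherever its menaquinone came from.

The pilot is ready. Keep the broth cultures, fix at four hours, and count the internal bacteria.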